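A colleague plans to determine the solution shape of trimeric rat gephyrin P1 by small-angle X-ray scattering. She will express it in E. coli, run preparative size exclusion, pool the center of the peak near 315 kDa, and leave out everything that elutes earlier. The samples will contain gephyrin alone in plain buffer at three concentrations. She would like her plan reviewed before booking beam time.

Discarding gephyrin's early fractions causes trouble when the aim is to reconstitute its complex with SH3-lacking collybistin. In that experiment, lipid-free trimers give no complex detectable by size exclusion, and one needs the higher oligomers or added brain lipids.

Her samples, however, contain only gephyrin, and the trimer is the very object she wants to describe. Nothing has to assemble with a partner, so that concern does not apply. Scattering averages over all the particles in the beam and weights large ones heavily. Even a little higher oligomer would inflate the apparent radius of gyration and distort the shape. Lipid micelles would add scattering of their own.

Her narrow pool is therefore the right choice. She needs only the ordinary precautions: use exactly matched buffer for subtraction, remove particulates just before measuring, check that the Guinier region is linear, and compare the three concentrations for signs of association or repulsion. She should pool the center of the trimer peak, keep the buffer plain, and book the beam time.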